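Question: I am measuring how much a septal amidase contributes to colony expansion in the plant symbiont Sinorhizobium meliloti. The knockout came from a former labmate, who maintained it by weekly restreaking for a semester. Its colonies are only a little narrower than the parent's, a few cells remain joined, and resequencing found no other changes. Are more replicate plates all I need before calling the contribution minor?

Best answer: No, because replicates would all share that semester of restreaking. Amidase mutants can largely recover within a handful of passages while their genomes appear unchanged. That is known from just one species, so check directly. Recover the earliest stocks or make several fresh knockouts, freezing and measuring them immediately. Restreak them and the parent as often as your labmate did, then compare early and late colony sizes and longest chains side by side. Judge severity from the earliest. Otherwise, describe your strain as passaged and say its original defect may have been larger.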